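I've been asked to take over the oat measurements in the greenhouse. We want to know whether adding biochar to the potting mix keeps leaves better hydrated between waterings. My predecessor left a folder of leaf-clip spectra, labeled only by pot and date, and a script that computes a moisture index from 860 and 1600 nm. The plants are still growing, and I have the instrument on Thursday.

I can't tell which side was scanned. Wheat flag leaves bounce back more near-infrared and less 1600 nm light from underneath, inflating this index, even though the strongest water bands make the top seem wetter. That suggests tissue structure or composition, and oats might behave similarly.

On Thursday I'll scan leaves from both mixes on both sides, then test side, mix and their interaction, keeping readings paired. I'll also invert the PROSPECT leaf model for equivalent water thickness. If that agrees between sides, I'll use it for the old folder.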